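Whenever unlike candidates share one setting, those whose optimum lies nearest get a head start. Consider a mass spectrometer, which identifies peptides by smashing them into fragments. The default collision energy suits many, but destroys the informative fragments of some highly charged ones, probably because an unanchored proton makes them fragile. Perfectly detectable peptides then look like bad targets. Keep that in mind for this plan.

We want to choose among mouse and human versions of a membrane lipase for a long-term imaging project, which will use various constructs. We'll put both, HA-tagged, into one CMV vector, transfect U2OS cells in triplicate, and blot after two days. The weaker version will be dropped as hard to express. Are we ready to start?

Again, one setting decides a contest whose loser might thrive elsewhere. Our collision energy is the vector, and our peptides are the coding sequences. The mechanisms differ, but we could equally discard a good candidate.

So we need another arm. A shared vector can suppress one relative much more than the other, though we don't know how frequently. Put both versions into a second backbone with a different 5′ untranslated region, the suspected source of the effect. Preserve tags and Kozak sequences, test two preparations of every plasmid side by side, and compare the mouse-to-human ratio between vectors. If the gap closes, keep both candidates.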